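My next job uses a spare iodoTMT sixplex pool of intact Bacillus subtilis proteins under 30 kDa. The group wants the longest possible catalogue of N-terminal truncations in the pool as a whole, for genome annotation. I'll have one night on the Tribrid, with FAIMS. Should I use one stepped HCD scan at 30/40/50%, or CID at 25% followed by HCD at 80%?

The single scan offers one energy range to two processes, and in such arrangements the more demanding process tends to fall short. For tagged, intact proteoforms that is reporter release. Perhaps three quarters of my cysteine-containing identifications will lack a full set, which would badly thin out a comparison between channels.

But this catalogue compares no channels. A truncation is established by precursor mass and backbone fragments, and missing reporters alter neither. Adding the reporter scan would sacrifice roughly 30% of the identifications for ratios that nobody needs. I'll use stepped HCD and keep every confident identification, with or without reporters.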